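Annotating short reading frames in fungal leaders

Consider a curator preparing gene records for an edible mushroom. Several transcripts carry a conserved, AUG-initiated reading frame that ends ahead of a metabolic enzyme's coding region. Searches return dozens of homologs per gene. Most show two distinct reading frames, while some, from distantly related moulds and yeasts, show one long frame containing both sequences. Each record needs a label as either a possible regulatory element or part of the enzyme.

Labelling all these sequences as enzyme fragments could erase real regulators from the annotation. A gene controlled by an upstream ORF may also produce splice variants that join it to the main protein. In plants, such forms can account for around a quarter of homologous transcripts and occur in distant lineages.

The useful measure is the proportion fused. Collect at least ten transcripts matching both sequences, with the enzyme match in frame in the largest ORF. Score each as fused when the upstream match also lies within that ORF, in any frame, and divide the fused count by the total.

Apply this first to established fungal regulators, such as the arginine attenuator peptide, and select a cutoff that preserves them. Plant work excludes values of 0.3 or more, but that figure has no measured error rates and needs checking in fungi.

Record candidates slightly below the chosen cutoff as ambiguous, since regulators and fragments can overlap there. They merit reporter experiments comparing native and frameshifted leaders, because passing the filter does not demonstrate function.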